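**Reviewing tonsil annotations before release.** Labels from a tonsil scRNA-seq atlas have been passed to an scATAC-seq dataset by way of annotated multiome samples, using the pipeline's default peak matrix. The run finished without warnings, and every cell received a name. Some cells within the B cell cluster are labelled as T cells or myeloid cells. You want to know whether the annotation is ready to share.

Releasing it now could present misclassified cells as real diversity.

**Possible cause:** Individual peaks are detected too rarely to characterize a cell reliably. Gene-level totals can classify better, even without distal enhancers.

**Remedy:** Recount multiome and query fragments over gene bodies extended 2 kb upstream, with matching normalization. Keep the multiome as the bridge, rebuild its ATAC reduction from these gene activity scores, reproject the query and transfer again.

**Confirmation:** This remedy has limited validation. Predict held-out multiome samples from ATAC with each input, and keep whichever has lower error averaged across types.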